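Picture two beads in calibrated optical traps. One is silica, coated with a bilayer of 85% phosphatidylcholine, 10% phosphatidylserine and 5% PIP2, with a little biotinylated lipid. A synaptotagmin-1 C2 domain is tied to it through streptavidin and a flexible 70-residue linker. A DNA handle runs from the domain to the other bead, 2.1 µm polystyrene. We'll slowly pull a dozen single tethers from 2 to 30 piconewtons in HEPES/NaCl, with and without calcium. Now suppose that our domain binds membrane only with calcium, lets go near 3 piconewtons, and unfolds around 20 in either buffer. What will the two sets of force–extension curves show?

We will see two transitions with calcium and only one without. With calcium, a small extension step of roughly 5 nanometres appears near 3 piconewtons, probably flickering back and forth during a slow pull. Both sets then follow the same smooth stretching curve until a larger rip, roughly 25 to 30 nanometres, near 20 piconewtons.

The small step arises because a membrane-bound domain lets the force bypass the linker. When the domain lets go, the linker takes the load and extends, while keeping it close enough to rebind. Without calcium, we load the linker from the start. The large rip comes from unfolding about 130 residues.

Could we be lifting the bilayer instead? A free membrane can yield tubes at these forces, but ours adheres closely to silica and has little spare area, so 3 piconewtons should add negligible length. We also pull on the bilayer in both buffers, so its general compliance is shared. We can assign the calcium-dependent step to unbinding and the common rip to unfolding.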